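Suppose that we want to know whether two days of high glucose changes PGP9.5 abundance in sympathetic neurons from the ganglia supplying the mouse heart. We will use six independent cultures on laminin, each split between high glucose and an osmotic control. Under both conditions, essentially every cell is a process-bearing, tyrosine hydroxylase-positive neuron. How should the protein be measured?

The obvious choice, a lysate blot, would assign a pooled signal to one cell type. That misleads when other cells in the sample make the same protein. In mouse ventricle, cardiomyocytes produce most of the PGP9.5, which is why a heart homogenate cannot report innervation.

Such an error requires a second population, however, and these cultures have none. Their identity rests on shape and an unrelated marker, so the band will be neuronal.

Use an ordinary blot. Lyse the wells, load equal protein within the linear range of detection, and normalize PGP9.5 to total protein. Compare conditions within each of the six cultures, and report the result as neuronal PGP9.5 abundance.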